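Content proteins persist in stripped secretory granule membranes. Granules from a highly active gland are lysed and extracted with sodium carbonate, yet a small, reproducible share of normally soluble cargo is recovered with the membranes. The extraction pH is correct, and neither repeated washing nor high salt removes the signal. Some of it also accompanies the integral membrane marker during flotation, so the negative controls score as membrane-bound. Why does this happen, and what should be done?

The likeliest cause is incomplete extraction. Cargo trapped in closed or resealed granules, or condensed against the inner face, can survive carbonate and float. Less often, a subpopulation is truly membrane-bound.

Freeze-thaw the membranes and dilute them well. Carbonate can leave cargo even with saponin, so compare carbonate plus 0.1% saponin with a core-dispersing buffer: 25 mM HEPES pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Extract for 30 minutes on ice, then pellet and float again. This buffer suits casein-filled organelles but needs validating in other glands, so check that soluble cargo leaves while the integral marker still floats.

Protease protection helps check that the vesicles have opened, since enclosed cargo is digested only after Triton is added. Treat any final residue as measured background, and call a protein membrane-bound only when its retention clearly exceeds that of several soluble cargoes.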